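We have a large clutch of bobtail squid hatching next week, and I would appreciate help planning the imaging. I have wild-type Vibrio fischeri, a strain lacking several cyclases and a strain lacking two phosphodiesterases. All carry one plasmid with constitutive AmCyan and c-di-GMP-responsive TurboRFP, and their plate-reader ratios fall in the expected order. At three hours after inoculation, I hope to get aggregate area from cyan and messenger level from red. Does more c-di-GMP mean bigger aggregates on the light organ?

Before they hatch, make a version of each strain carrying constitutive GFP alone. Your phosphodiesterase mutant will express the sensor most strongly, and that can leave a good aggregator in small, diffuse groups despite normal performance on plates. Both its area and its ratio would then mislead you.

1. Inoculate six separate groups at matched doses, one per strain and label, and image all at three hours.
2. Allocate most hatchlings to GFP, and take every reported area and count from them, zeros included.
3. Compare area, number and compactness between labels within each strain, beginning with the phosphodiesterase mutant. A match in wild type clears only wild type.
4. For matching strains, outline aggregates in cyan and calculate (red − red background)/(cyan − cyan background).
5. For a mismatch, use constitutive mCherry to see which construct is the outlier. Report that strain's host level as not reliably measurable, and offer culture and inoculation-seawater ratios as indirect evidence.

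This disruption rests on limited qualitative evidence, and its cause is untested. Step 3 will show whether your plasmid is affected.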